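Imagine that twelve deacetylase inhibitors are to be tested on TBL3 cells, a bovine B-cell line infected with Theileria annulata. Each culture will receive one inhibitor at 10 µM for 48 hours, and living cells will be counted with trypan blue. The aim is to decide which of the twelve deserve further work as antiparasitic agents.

Total parasite burden equals host cells multiplied by parasites per cell. Trypan blue supplies only the first factor. The second can fall about as much as it does under buparvaquone while B cells multiply normally for days, so it needs its own measurement.

Stain all twelve cultures with DAPI and anti-H3K18me1, together with vehicle and 50 ng/mL buparvaquone controls. Across 30 fields each, divide parasite nuclei by B cells. Confirm that buparvaquone brings this quotient below vehicle, and pursue the inhibitors that do likewise, including those with normal cell counts.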